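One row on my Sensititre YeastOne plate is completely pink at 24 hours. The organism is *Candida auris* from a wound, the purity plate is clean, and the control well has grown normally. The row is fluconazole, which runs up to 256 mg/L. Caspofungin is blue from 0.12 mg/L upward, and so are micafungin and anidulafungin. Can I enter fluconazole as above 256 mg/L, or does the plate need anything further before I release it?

The wells contain a blue indicator that turns pink as yeast cells metabolize. The MIC is normally the first concentration that stays purple or blue, and a row without such a well gives a result above the tested range.

With *C. auris*, the known exception is an entirely pink caspofungin row. Wild-type cells inhibited by that drug can still change the dye, so that row is reread for about a 50% reduction in growth against the control. Your pink row is fluconazole, and your caspofungin row has a clear color endpoint, so the exception does not apply.

Enter fluconazole as >256 mg/L. This is resistant by the tentative CDC breakpoint, which is very common in this species. Do not look for a lower value by comparing the amounts of growth, because doing so with fluconazole makes a false susceptible result considerably more likely.

Record all three echinocandins as 0.12 mg/L by color. Neither micafungin nor anidulafungin exceeds the 0.25 mg/L screening level for *FKS1* follow-up, so you can release the results as usual.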